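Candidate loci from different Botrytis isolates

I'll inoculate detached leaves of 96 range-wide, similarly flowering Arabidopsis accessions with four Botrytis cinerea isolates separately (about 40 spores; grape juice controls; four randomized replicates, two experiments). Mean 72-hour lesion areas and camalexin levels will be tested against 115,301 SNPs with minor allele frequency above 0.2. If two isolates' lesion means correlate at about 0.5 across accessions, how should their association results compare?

I'll follow the signal from the droplet onward. About 40 spores germinate, the fungus spreads, and the leaf's defenses limit the area reached by 72 hours. Variation in spore number and leaf condition adds noise, which averaging eight leaves reduces, while juice controls reveal damage unrelated to infection. Camalexin reflects synthesis, fungal breakdown and the amount of living tissue left, so its associations needn't match those for lesions. The lesion means retain a host response shared between isolates, an isolate-specific response and some error. A correlation of 0.5 means that one isolate predicts about a quarter of the variance in the other.

Next those means meet the genotypes, and I wonder whether ancestry could supply the shared part, making the same lineage markers appear in both scans. To dominate, related groups would need to differ substantially in general susceptibility. Arabidopsis is structured, but range-wide sampling, similar flowering times and common alleles limit the influence of small clades and life-history differences. I would expect some inflation, worth handling with a kinship term, but nothing here suggests enough to overturn the comparison.

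The last step, thresholding, leaves the most behind. With 96 accessions, a SNP must explain roughly a quarter of the variance to pass a Bonferroni cutoff. The frequency filter also discards rare alleles, and small shared effects will often cross a looser cutoff in only one scan.

I therefore expect signed SNP effects to correlate at roughly 0.5 genome-wide, while the top candidate lists are mostly different. As a rough normal approximation, the top 1% of SNPs would overlap by about 10%, well above chance, with few or no strictly significant hits. That fits a polygenic, partly isolate-dependent defense. Before calling any particular locus isolate-specific, I would test its SNP-by-isolate interaction, since limited power alone produces much of the non-overlap.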